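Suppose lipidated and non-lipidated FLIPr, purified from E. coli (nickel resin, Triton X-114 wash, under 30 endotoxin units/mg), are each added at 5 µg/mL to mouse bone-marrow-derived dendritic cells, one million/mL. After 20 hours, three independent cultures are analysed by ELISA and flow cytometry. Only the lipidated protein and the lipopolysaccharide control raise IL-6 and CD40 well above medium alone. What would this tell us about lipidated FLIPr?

It would tell us that lipidated FLIPr activates these dendritic cells, inducing both cytokine secretion and a costimulatory marker, and that the activity depends on the lipid modification.

Any protein made in E. coli raises the question of whether leftover endotoxin is the real stimulus. Here, 5 µg/mL of protein at under 30 units/mg delivers less than 0.15 units/mL, or very roughly 15 pg/mL of lipopolysaccharide. That is at most a marginal stimulus for these cells, far below the nanograms per millilitre normally used to mature them, and it would not account for strong rises in both IL-6 and CD40. The non-lipidated protein also came from the same host, went through the same purification and met the same limit, yet it was inactive.

That comparison shows too that the FLIPr polypeptide alone is insufficient at this dose. Bacterial lipoproteins are recognised through their acylated N-terminal cysteine by TLR2, which makes this the likely route. Lipidation has therefore given FLIPr the kind of built-in stimulatory activity wanted in an adjuvant.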